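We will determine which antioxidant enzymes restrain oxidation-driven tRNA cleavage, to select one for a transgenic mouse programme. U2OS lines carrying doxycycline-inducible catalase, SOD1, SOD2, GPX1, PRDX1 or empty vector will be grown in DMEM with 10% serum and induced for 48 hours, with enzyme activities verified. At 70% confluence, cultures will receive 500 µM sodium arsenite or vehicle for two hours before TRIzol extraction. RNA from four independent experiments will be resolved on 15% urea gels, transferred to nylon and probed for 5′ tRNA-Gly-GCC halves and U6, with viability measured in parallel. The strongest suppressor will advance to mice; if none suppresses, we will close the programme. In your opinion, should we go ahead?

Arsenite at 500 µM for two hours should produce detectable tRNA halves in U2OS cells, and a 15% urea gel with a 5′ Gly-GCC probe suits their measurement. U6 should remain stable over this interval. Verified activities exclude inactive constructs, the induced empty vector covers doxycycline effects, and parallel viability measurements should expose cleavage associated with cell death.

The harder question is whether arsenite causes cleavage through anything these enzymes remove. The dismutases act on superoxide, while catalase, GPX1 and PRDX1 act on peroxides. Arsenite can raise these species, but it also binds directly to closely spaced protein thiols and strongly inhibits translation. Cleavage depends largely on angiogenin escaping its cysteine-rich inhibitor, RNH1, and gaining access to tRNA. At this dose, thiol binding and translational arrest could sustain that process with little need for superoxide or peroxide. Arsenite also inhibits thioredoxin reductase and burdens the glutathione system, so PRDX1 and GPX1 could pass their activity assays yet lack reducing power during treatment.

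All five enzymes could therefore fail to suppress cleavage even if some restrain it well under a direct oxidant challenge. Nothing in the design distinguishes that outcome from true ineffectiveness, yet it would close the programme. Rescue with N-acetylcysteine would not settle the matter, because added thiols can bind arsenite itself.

Which stress would give all five enzymes a fair test? It must supply their substrates and produce halves that an antioxidant can prevent. Peroxide alone leaves the dismutases untested, and oxidising a cell does not guarantee that its nucleases leave RNH1. Menadione is a better candidate because it redox-cycles inside cells, continuously generating superoxide and hence peroxide. It also reacts with thiols, so its dependence on oxidation needs demonstrating, particularly as responses to these stressors vary between laboratories.

The screen should use menadione in place of arsenite, starting at about 100 µM for two hours. First confirm in viable empty-vector cells that it produces clear halves and that antioxidants suppress them, using 5 mM N-acetylcysteine and, separately, a non-thiol antioxidant to exclude simple trapping of the drug. Only then should the results select an enzyme or close the programme.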